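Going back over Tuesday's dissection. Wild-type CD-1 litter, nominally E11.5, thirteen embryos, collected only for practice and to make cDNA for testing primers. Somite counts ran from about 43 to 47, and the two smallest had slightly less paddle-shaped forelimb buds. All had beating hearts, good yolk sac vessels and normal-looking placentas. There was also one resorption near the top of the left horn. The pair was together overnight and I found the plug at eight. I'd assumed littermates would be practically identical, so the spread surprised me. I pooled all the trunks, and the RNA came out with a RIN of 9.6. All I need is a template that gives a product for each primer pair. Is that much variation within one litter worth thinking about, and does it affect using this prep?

That spread is entirely normal, and your prep is fine to use. At this stage a new somite pair forms roughly every two hours or a little longer, so 43 to 47 represents only about eight to ten hours of development. Littermates commonly differ that much because fertilisation, implantation and early growth are not synchronous. The slightly less advanced forelimb buds fit with the smallest embryos being a little behind, and one resorption alongside thirteen healthy embryos is unremarkable for CD-1.

Pooling does no harm for primer testing, and a RIN of 9.6 is excellent. Go ahead and reverse transcribe about 1 µg in 20 µl, dilute it around tenfold, and use 1 to 2 µl per PCR. Treat the RNA with DNase and include a no-RT control so that genomic DNA can't pass for a real product. If one pair gives nothing, check that the gene is expressed in E11.5 trunk before redesigning it, since genes restricted to the head or later stages may be missing.

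The variation will only matter when you compare embryos, such as mutants with controls. For that, match them by somite count rather than plug date, and at this age counting tail somites behind the hindlimb bud is easier than counting them all.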